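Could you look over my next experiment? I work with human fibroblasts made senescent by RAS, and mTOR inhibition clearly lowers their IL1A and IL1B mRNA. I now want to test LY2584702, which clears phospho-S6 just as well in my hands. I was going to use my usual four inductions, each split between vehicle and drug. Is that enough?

Four is probably too few, because you should expect far less than mTOR inhibition delivers. Matching blots do not imply matching cytokine responses. LY2584702 lowers these transcripts only slightly, whereas knocking down either S6 kinase lowers them almost without touching phospho-S6.

The evidence is narrow, so treat your four inductions as a pilot and calculate s, the standard deviation of paired ΔCt differences. Provisionally assume a 20% decrease, or 0.32 cycles. Then run 9.5(s/0.32)² + 3 pairs for 80% power at two-sided α = 0.025 per gene. An s of 0.35 would require 15.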